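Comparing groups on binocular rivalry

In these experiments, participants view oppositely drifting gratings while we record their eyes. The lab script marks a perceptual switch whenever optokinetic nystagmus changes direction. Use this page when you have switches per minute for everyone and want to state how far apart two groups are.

1. Replay physical reversals at slow and fast rates to both groups, because even a script that correlates well with reports can overcount slow switchers and undercount fast ones.
2. Regress detected rate M on known rate for each group. The slope h estimates the fraction caught, and the intercept f estimates steady false alarms.
3. Report (M − f)/h beside M, since shared errors probably shrink the raw gap.
4. Check which events were missed before reducing smoothing, because brief percepts may be blameless.
5. Verify the correction in held-out observers, as supporting evidence is thin.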